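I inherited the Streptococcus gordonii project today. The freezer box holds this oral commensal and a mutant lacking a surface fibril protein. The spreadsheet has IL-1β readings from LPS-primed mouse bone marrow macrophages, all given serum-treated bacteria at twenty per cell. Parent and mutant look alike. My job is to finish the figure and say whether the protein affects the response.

Most people would first add replicates, but that would only sharpen a possibly biased comparison. Twenty added per cell tells me nothing about how many were engulfed. If serum favors ingestion of the mutant, surplus bacteria could cover for weaker induction.

I'll therefore set up both strains, with and without opsonization, and check inoculum counts and growth. After a spin, 30 minutes of contact, and an hour in antibiotics proven against both, I'll plate washed-cell lysates and express the counts as a percentage of input. Two-color staining around permeabilization will catch ingested bacteria that died early. Later wells, kept in antibiotics, will each yield cytokine and survivor counts.

I mustn't assume that entry drives release. Primed macrophages may respond to external bacteria, and opsonization can itself depress IL-1β, so even a deficit confined to serum-free wells would not settle it. Evidence from other streptococci is mixed. My deciding control will be cytochalasin D versus vehicle throughout, with blocked entry verified for both strains. I'll propose masking only if the mutant load is higher and blocking entry cuts release.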